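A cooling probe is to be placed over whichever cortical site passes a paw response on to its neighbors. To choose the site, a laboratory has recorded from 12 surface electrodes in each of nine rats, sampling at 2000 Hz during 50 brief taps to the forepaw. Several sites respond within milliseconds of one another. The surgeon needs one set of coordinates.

Each tap produces delayed, changing influences, so x(t) = Σ_r A_r(t)x(t−r) + noise. Covering 5 ms requires ten lags, hence 1,440 drifting coefficients. A General Linear Kalman Filter fitted jointly to all taps, with customary adaptation constants of 0.02, moves these quickly enough to chase noise. It can fit beautifully yet miss the driver.

Separate fits make largely independent errors, which averaging suppresses. Therefore filter each tap separately at 0.02, compute squared partial directed coherence, and average across taps. Cool the site whose summed outflow consistently leads across rats, expecting somewhat delayed peaks.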